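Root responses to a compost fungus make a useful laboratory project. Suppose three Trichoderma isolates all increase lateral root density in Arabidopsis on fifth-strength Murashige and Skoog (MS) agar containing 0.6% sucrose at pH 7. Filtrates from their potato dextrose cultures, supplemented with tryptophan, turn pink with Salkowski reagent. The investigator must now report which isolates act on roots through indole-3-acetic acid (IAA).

Always look for a metabolite in the medium where its supposed effect occurred. An established IAA producer may give neither detectable IAA nor auxin activity in dilute MS, even when tryptophan is plentiful and roots branch on that medium. Pink filtrate is weak evidence in any case, as other indoles react too. Examine every isolate, because close relatives differ.

**Culture.** Start parallel flasks of potato dextrose broth and liquid MS matching the plates. At 48 hours, divide the mycelium between fresh portions of its medium containing either no tryptophan or 10 mM. Incubate another 48 hours. Carry sterile blanks throughout, and spike some medium with IAA to assess recovery.

**Extraction.** Adjust 30 mL of each filtrate to pH 3. Working in the dark, shake with 15 mL of ethyl acetate, evaporate the organic layer, and take up the residue in 50 µL.

**Chromatography.** Load 5 µL on silica next to indole standards. Develop in 40:20:5:1 hexane, ethyl acetate, isopropanol and acetic acid. Apply a 1:3 spray of van Urk and Salkowski reagents, followed by seven minutes at 90°C. Probable IAA shares the standard's position and colour and grows stronger with tryptophan. Reject a spot at the right height that has another hue or fades with tryptophan.

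**Activity.** Treat Arabidopsis DR5::GUS seedlings with extract, solvent or IAA for 24 hours, then stain leaves and roots. Even a convincing spot can come from an inactive extract. Co-culture cannot serve here, as it may lower primary root tip staining while increasing branching.

**Interpretation.** A positive MS extract makes IAA a credible candidate. A positive in broth alone demonstrates only capacity. For such isolates, investigate volatiles on divided plates, controlling for carbon dioxide. Report negatives as below detection, since trace or root-induced production could be missed. Use mass spectrometry for identity and traces, and confirm growth benefits in soil.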